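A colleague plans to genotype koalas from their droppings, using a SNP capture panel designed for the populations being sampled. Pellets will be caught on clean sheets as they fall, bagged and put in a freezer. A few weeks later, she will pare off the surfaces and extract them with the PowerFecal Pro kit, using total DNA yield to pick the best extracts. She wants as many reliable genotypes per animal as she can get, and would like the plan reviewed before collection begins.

Wash each pellet while it is fresh, and freeze only the wash. Paring frozen pellets leaves about two thirds of loci uncalled, and air-drying them first helps little. Washing leaves about a sixth, nearly as good as tissue.

1. Within two hours of defecation, place an intact pellet in a 5 mL tube with 800 µL of the kit's CD1 lysis buffer.
2. Invert 10 times and take the pellet out. Do both, since it is not known which matters, and a pellet frozen unshaken in buffer loses about half the loci.
3. Freeze the liquid immediately at −20°C, and extract within a month.
4. Carry the liquid into the kit's first step, incubate at 65°C for one hour and vortex at maximum speed for seven minutes.
5. Finish the extraction, elute in 100 µL and concentrate to 50 µL.

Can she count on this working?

For her conditions, yes, she can expect far more loci. The gain is consistent for fresh koala pellets kept off soil, with this kit and a panel suited to the populations. It does not guarantee every genotype. Washes usually agree almost perfectly with tissue, but there is slight evidence that a well-called sample can disagree substantially, for unknown reasons. She should check accuracy separately, against tissue or a second pellet from the same animal.

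She should also rank samples by the fraction of loci uncalled, because total DNA includes material from microbes and food.

Where washing is impractical, she can swab the fresh pellet and freeze the swab. She can also freeze the pellet in 800 µL of 95% ethanol, then thaw it, remove it, spin the liquid and extract the sediment. Both leave about a third uncalled, though swabs occasionally fail badly and ethanol varies between animals.

She should go ahead, with washing at collection as her standard procedure.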